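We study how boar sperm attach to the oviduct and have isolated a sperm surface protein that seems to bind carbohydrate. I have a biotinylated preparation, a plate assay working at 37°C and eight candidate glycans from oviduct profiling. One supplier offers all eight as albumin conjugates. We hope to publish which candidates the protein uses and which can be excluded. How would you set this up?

Most people would buy the matched set and exclude whatever stays blank, but that can make specificity look too narrow. Conjugates differ in spacer, core sugars, density and adsorption, and your protein may accept only some presentations. The direct evidence is limited and poor access is only a suspected explanation, so let your own comparison decide.

1. Above all, buy each candidate on both human serum albumin and polyacrylamide, along with the two unconjugated carriers. Neither is known to be generally superior. Mark candidates you can obtain only one way.
2. Write down every product's complete structure, spacer and loading. Favor those retaining the precursor chain, as a shortened epitope may not bind.
3. Coat the paired forms together at roughly 10 µg/ml, check the coating and run a protein dilution series. Antibody staining establishes only that the sugar is there. Deduct the corresponding carrier blank, and keep comparisons between glycans within one carrier.
4. Duplicate the assay at 4°C to catch weak interactions missed at 37°C.
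5. Test natural material, such as glycosyltransferase-transfected cells beside empty-vector cells. These display many glycans, so agreement is supportive rather than conclusive.
6. Challenge each hit by preincubating the protein with soluble conjugate, beginning around 400 µg/ml, using a non-binder as control. Alternatively, digest away the key sugar and confirm it has gone. If you use fucosidase, blood group A can protect the H fucose beneath it.

Publish a candidate as bound if either form gives a repeatable, specific signal, stating carrier and temperature. Present discordant pairs separately as presentation-dependent binding, and never average them. Reserve "no detectable binding" for candidates that fail in all four combinations of carrier and temperature while controls work. Negatives tested in just one form, or contradicted by the cells, remain unresolved.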